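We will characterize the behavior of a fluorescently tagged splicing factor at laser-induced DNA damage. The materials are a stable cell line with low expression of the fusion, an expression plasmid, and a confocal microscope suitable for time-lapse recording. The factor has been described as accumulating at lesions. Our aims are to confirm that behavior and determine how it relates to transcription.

A hasty report would call a flat trace a failed replication and skip transcription inhibition because there was no stripe to abolish. That would omit a condition that may well reveal one. When most of a factor is engaged in splicing, too little is free to accumulate. If that applies here, untreated cells should stay nearly flat, while inhibited or higher-expressing cells should form stripes.

**Expression.** We will establish how strongly the factor was expressed in the original description. Alongside the stable line, we will image cells transiently expressing about two to four times as much, logging each nucleus's initial brightness.

**Release.** The primary contrast will be vehicle against the transcription inhibitor DRB (50 μM) and, separately, the splicing inhibitor spliceostatin A (100 nM) in the stable line. Exposure will start about an hour before damage. Day-long exposure risks depleting RAD51 and other repair proteins.

**Scoring.** Recording will resume immediately after irradiation at fixed laser settings. After background subtraction, R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Undamaged regions will define a noise band around one, with recruitment above it and exclusion below. The tag alone must not accumulate.

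**Interpretation.** Stripes revealed by both inhibitors and by higher expression will support a limiting free pool. Photobleaching of undamaged nuclei should then show quicker recovery after inhibition. If mobility increases while recruitment declines at comparable damage, we will favor transcription-dependent binding sites. Any partner subunit will be tested independently, since inhibition can also strengthen exclusion, as it does for SF3A3.

**Limits.** This reasoning is inferred from a single recruited protein in one cell type, and should matter less for factors that are already mostly free. Recruitment after manipulation will not establish normal endogenous accumulation. Nor will timing that resembles an R-loop sensor's be taken as proof of R-loop binding.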